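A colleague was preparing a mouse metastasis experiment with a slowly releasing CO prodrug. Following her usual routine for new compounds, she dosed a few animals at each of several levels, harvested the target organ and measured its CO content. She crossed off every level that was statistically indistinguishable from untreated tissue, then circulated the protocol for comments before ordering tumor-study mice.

The untreated organs already contain plenty of CO, whereas most drugs start from a blank background. An active dose may add too little to stand out from that variable pool, so the crossed-off levels should be restored.

She should compare each tolerated level with its CO-depleted counterpart in tumor-bearing mice, imaging weekly for two to four weeks. Under a rule set beforehand, the winner is the lowest dose giving a worthwhile reduction in log-signal slope, with the entire 95% interval on the side of benefit. Organ CO should carry no veto.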